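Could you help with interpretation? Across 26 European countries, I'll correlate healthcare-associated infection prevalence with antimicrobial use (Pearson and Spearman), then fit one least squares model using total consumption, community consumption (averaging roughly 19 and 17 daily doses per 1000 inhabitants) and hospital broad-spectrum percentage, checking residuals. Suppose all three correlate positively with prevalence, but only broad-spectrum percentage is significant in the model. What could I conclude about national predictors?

The tempting conclusion is that antibiotic spectrum predicts infection prevalence while volume does not. If that proved wrong despite clean residuals, the likely fault would be entering total and community consumption together. Community use makes up about 17 of the 19 daily doses, so the two are almost the same variable. Their correlation is plausibly around 0.98 to 0.99, which would inflate their standard errors roughly five- to sevenfold. With 26 countries, even a strong volume association could leave both coefficients nonsignificant, and residual plots would not reveal why.

The coefficients also change meaning. Total consumption with community consumption held fixed represents hospital consumption, only about two daily doses. Broad-spectrum percentage has no such near-duplicate in the model, so it can retain significance without being the only, or strongest, predictor.

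The supported conclusion is that all three measures correlate with national prevalence, and broad-spectrum percentage remains associated after adjustment for consumption. The model's individual tests cannot show that volume is unimportant. Check variance inflation factors, test the two consumption terms jointly, and refit broad-spectrum percentage with either total consumption alone or separate community and hospital consumption. Any surviving association remains a country-level one, and infections may themselves drive broad-spectrum prescribing.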